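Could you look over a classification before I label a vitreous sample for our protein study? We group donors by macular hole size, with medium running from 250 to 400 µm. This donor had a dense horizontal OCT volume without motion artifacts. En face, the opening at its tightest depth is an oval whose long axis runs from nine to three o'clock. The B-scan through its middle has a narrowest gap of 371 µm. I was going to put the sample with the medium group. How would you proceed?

I would label it medium too. What I look for with horizontal scans is whether they have cut the hole along its greatest width, since the diameter we want is the waist in that meridian. When an oval lies obliquely or vertically, the horizontal gap comes out too short, and a reading like yours can conceal a large hole.

Your donor's oval runs from nine to three o'clock, which is exactly the direction of the scan lines. The central B-scan is therefore already the section you need, and any upward correction would overstate the size.

Finish the record in your normal way. View that B-scan at 1:1 µm scaling and save it with the calipers across the narrowest gap, parallel to the pigment epithelium and away from any operculum. File the en face image with it so that the orientation is documented. Enter 371 µm, note that it came from a dense horizontal volume, and store the sample with the other medium holes. There is no need to request further imaging.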